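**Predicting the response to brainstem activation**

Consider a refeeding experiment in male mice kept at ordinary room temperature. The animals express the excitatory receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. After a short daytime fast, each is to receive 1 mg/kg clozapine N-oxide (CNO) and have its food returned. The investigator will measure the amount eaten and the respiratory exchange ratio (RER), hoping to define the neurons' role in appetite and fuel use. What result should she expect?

She should expect intake and RER to fall. Energy expenditure and body temperature also fall at this dose, and her two readouts would miss that general suppression.

High doses probably drive the neurons harder and push the mouse towards a torpor-like state, although off-target actions of CNO could contribute. That state might itself reduce eating and RER. Alternatively, eating and activity might decline first, with cooling following. A single high dose therefore leaves the specificity of the effect unresolved, and she needs to titrate.

1. Prepare hM3Dq mice and receptor-negative littermates under the housing and feeding conditions intended for the main experiment.
2. Give both groups saline and 0.03, 0.1, 0.3 and 1 mg/kg CNO intraperitoneally, in separate sessions.
3. Record expenditure and body temperature along with intake and RER, paying particular attention to the first few hours.
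4. Compare the groups. Similar suppression in both implicates CNO itself, while suppression confined to hM3Dq mice implicates the targeted neurons.
5. Select a dose that changes feeding while sparing both expenditure and temperature. This choice matters most to the final interpretation.

For these neurons in males at 22 °C, that dose is 0.03 mg/kg. It reduces intake and gives a smaller but still clear RER fall, with no detectable overall change in expenditure or temperature. The figure needs rechecking with a different expression level or circuit, in females, in warmer housing or with repeated dosing.

An effect that survives at a sparing dose does not require suppression. If the effect and the suppression disappear together, titration has not separated them, and they should be reported together. Because eating less lowers RER, even a surviving RER fall does not by itself establish direct control of fuel use.

She should therefore plan the refeeding test around 0.03 mg/kg and confirm that choice with the dose series.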